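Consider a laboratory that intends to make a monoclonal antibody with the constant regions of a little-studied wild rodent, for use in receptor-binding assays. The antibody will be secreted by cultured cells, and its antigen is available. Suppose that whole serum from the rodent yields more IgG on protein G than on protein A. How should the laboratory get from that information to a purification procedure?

For each resin, serum recovery is the sum over subclasses of share of total IgG multiplied by fraction recovered. A low sum does not fix any single term, so the cloned Fc could still bind protein A. Indeed, recombinant black flying fox IgG1 purifies on both resins although its family's serum can favour G.

Measure your own term. Load equal supernatant volumes onto small A and G columns, below capacity. Calculate recovery as total eluted heavy chain divided by total loaded, inspect the flow-through, and compare antigen binding at equal intact IgG. Choose the resin that recovers active antibody better.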